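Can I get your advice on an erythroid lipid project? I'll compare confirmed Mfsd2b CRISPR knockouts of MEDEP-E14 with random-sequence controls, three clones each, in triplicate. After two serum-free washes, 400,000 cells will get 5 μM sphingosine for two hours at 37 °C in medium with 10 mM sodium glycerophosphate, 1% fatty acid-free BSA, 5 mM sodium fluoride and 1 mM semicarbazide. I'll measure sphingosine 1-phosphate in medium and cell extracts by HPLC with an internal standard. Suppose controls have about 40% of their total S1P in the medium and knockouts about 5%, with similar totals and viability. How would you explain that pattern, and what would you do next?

The assay measures how S1P is divided between cells and medium. Sphingosine enters readily and is phosphorylated inside, while fluoride and glycerophosphate restrain phosphatases and semicarbazide restrains the lyase. The charged product needs a route across the membrane before albumin can collect it. If Mfsd2b played no part, both genotypes should have similar extracellular fractions. Reduced uptake or phosphorylation would be expected to lower the total, which is unchanged.

Leakage or cell carryover could also put S1P in the medium, particularly since sphingosine and fluoride can stress cells. Explaining this gap, however, would require roughly a third of the control cells' contents to reach the medium while the knockouts were spared. Similar viability and buffering of sphingosine by 1% BSA make that implausible, although minor leakage could account for the residual 5%.

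Faster destruction of exported S1P could conceal release by the knockouts. Yet it would have to remove most of that pool despite the inhibitors, and it would not explain why the cellular share rises from 60% to 95% of a similar total. The S1P missing from the medium is recovered in the cells.

The pattern therefore indicates that Mfsd2b is required for most S1P export from MEDEP-E14 cells under these conditions, most simply as the transporter itself. Its loss cuts the released fraction about eightfold while leaving net synthesis intact. The next experiment is rescue with guide-resistant Mfsd2b, alongside empty vector and a transport-defective mutant with comparable surface expression. Wild-type protein should restore release and lower cellular S1P. A time course of roughly 15 to 120 minutes would then give export rates relative to the cellular pool, followed by tests of acceptor, ion and energy dependence in preloaded cells, omitting fluoride from the energy comparisons because it inhibits glycolysis.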